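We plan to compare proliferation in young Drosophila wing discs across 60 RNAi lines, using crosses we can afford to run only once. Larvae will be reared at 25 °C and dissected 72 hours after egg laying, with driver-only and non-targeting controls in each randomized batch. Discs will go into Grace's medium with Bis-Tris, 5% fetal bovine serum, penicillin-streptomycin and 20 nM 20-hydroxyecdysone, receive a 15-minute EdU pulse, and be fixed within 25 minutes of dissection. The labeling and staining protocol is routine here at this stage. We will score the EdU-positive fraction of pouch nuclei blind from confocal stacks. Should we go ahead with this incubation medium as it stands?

What I need from this medium is that cells already in S phase keep replicating through a 15-minute pulse. The discs are fixed within 25 minutes of dissection, so the problems of long-term culture hardly have time to develop.

The ingredient I'd question first is 20-hydroxyecdysone, since it influences disc proliferation and these larvae are young. However, 20 nM is a low level, compatible with growth and well below the concentrations used to drive metamorphic changes. Its effects on the cell cycle also run mainly through transcription and new protein synthesis. I wouldn't expect that to shift the S-phase fraction appreciably in 25 minutes, even in an RNAi line with altered hormone sensitivity.

I also notice there is no added insulin. That could matter over hours, but established replication forks don't stop within minutes for lack of it. Serum could supply some competing thymidine, though at 5% it should be minor relative to ordinary EdU concentrations, and the labeling already works routinely at this stage. Bis-Tris is a suitable buffer for mildly acidic Grace's medium, and I see no reason for penicillin-streptomycin to disturb such a brief pulse.

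Could the medium create apparent differences between lines? Every disc gets the same exposure, each randomized batch contains both controls, and scoring is blind, so preparation differences should not masquerade as RNAi effects. Some knockdowns may delay development around 72 hours, but that happens in the larva and no change of incubation medium would correct it. With crosses that can be run only once, reformulating would mean trading a familiar protocol for an untested one without an identifiable benefit.

I think the risk of this medium distorting the comparison is very small, and I would go ahead with it as it stands.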